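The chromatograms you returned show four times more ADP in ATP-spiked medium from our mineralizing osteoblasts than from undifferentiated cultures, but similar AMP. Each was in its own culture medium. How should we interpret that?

My best bet is that the mineralizing cultures convert ATP to ADP faster, probably through alkaline phosphatase, which rises strongly with differentiation, and perhaps NTPDases. However, you can't yet separate the cells' effect from that of their media. If the mineralizing medium contains beta-glycerophosphate, both it and the phosphate it releases compete with nucleotides at alkaline phosphatase. Differences in serum, calcium or magnesium could also change how quickly ADP forms or clears. Calcium removal can speed ATP breakdown while blocking ADP breakdown in some enzyme mixtures. That may not hold for osteoblasts, so if calcium differs between your media, match it and retest each step.

Similar AMP doesn't establish similar production, because AMP may be passing straight on to adenosine and inosine. Check the remaining ATP in the existing traces first. Greater ATP loss supports faster breakdown, whereas similar loss with less adenosine and inosine suggests slower ADP removal.

Next, spike both fresh, cell-free media with ATP. If they reproduce the difference, the medium is the likely explanation. Alongside that, wash both cultures and assay them in the same serum-free, phosphate-free HEPES saline with calcium and magnesium. Try 100 µM ATP, sample at 0, 10, 30 and 60 minutes, and normalize to DNA. Run ADP separately too, since ENPP1 makes AMP directly from ATP and could mask slow ADP removal. If you originally spiked collected medium, condition this buffer for an hour or two and assay it off the cells.

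Include wells with 1 mM levamisole. Losing the difference implicates alkaline phosphatase, while persistent ADP production points toward NTPDases.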